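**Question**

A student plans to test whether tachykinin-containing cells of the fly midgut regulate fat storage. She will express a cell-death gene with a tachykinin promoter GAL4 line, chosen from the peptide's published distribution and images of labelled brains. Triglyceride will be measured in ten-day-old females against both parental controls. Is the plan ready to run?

**Model answer**

Coverage of the target is inferred from a map and from another tissue. Tools can miss entire subgroups, whose survival then conceals their role. Small tracer injections in developing mouse cortex similarly miss the earliest-born neurons while marking later ones well. If this driver skips gut cells, normal fat stores could wrongly exclude them.

That is untested here, but one sNPF-GAL4 line shows the danger. It labels mushroom bodies reliably, yet limited counts suggest that, of six sNPF clock neurons per hemisphere, it marks about none in females and fewer than one in males. She should first score driver-dependent GFP within tachykinin-stained cells along the midgut of ten-day-old females, change drivers if coverage is poor, and confirm cell loss after ablation.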